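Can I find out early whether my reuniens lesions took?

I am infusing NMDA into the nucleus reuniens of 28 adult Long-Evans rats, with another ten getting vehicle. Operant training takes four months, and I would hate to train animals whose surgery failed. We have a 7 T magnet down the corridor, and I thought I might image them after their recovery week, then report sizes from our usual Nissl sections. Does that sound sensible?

Move the scan to one hour after infusion. At 7 T the bright patch is already distinct and at its biggest, while vehicle leaves just a trace. After a week it is faint.

Run T2-weighted turbo-RARE with TR 2000 ms, effective TE 48 ms, 0.08 mm pixels and 0.3 mm slices. Check the needle tip, then multiply the summed bright area by slice spacing. A tiny or missing patch means probable failure. Other labs have had mixed results, so fix your cutoff against histology from your first few NMDA and vehicle rats before dropping anyone.

Don't report that number as lesion size, because it runs about fivefold high and varies widely.

I would change the stain too. Nissl-stained glia hide the border, so low-power tracing recovers around half the lesion, and probably less after four months. Use mouse anti-NeuN (1:2000, 18 hours, room temperature), biotinylated secondary (1:500, one hour), avidin-biotin peroxidase and DAB. Starting randomly, outline neuronal loss on every fourth 40 µm section and multiply the summed area by 0.16 mm.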